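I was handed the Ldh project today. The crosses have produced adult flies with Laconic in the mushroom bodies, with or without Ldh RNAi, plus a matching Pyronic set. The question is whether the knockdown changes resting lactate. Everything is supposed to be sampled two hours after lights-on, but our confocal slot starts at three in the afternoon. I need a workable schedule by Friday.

My first instinct is live imaging, but that would give me afternoon metabolism. I only need a relative steady-state difference, and these sensors retain that through brief cold fixation, perhaps because their conformation is preserved.

So I will dissect in PBS at the morning time point, alternating genotypes, and move each brain promptly into ice-cold 4% paraformaldehyde for 35 minutes. After rinsing, all go into the same mountant. At three I will excite at 458 nm, unmix the background, and calculate YFP/CFP per brain, keeping γ and α lobes apart.

Binding lowers FRET, so I must read the ratio backward. I expect knockdown to raise the Laconic ratio in γ, meaning less lactate, and to lower the Pyronic ratio there. The α lobes have little Ldh and should stay put. That would suggest resting γ neurons make lactate.

The published support is slim, so I will also process brains bathed in 40 mM lactate or plain PBS. Unless lactate lowers my Laconic ratio, I cannot trust a negative result.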